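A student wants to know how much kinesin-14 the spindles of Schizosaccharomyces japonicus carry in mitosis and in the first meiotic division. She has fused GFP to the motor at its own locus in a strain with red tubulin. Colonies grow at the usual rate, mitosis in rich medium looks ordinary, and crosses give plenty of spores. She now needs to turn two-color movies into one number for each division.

Begin with what makes the signal. Green intensity counts fusion molecules on a spindle that those same molecules helped build. A weakened fusion therefore changes the structure being measured.

Her controls show that there is enough activity for mitosis and for finishing sporulation. Abnormal spindles often finish, so neither shows that meiosis I is normal. In S. pombe, Pkl1-3×GFP passes such checks, yet gives a shorter spindle during a longer meiotic metaphase, then anaphase protrusions in essentially every zygote. This sensitivity is not established in other species, but it tells her to look for partial loss of function in meiosis I. The procedure follows from that.

1. A weakened motor should resemble its mutant, so list the mutant's defects and score them directly. Pole-to-pole length misses protrusions.
2. Inducing meiosis changes both medium and division. To separate them, film tagged and untagged strains, both with red tubulin, in rich-medium mitosis, mating-medium mitosis and meiosis I.
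3. Defects can appear late, so take stacks every minute for three to four hours, through spindle breakdown.
4. A fusion can support one phase and fail in the next. Split each length trace into assembly, metaphase plateau and anaphase elongation. Within each, compare duration, length, velocity and defect frequency with untagged cells under identical conditions.
5. A defect of frequency p escapes n cells with probability (1 − p)^n. Setting this to 0.05 gives p ≈ 3/n, so 20 clean cells still allow about 15%.
6. Measure only in a phase that matches the control. Spindles differ in tubulin content, so take line scans on sum projections and calculate R = integrated, background-subtracted GFP ÷ integrated, background-subtracted tubulin.
7. Confirm conclusions about affected phases with untagged cells or another tag, and report that R from a partly functional fusion may differ from the native level.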